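An enzyme screen is supposed to tell you which enzymes are usable. Screen fungal glutathione transferases on a fluorescent ester, and you'll naturally add their partner, glutathione. Some speed up. Others, which work without it, fall silent, probably because it competes for an overlapping site.

Or try finding the genes that let indole shield bacteria from an antibiotic. You test each mutant at the dose that protects the wild type, and some seem defenceless, although more or less indole would protect them. Each time, the standard condition hides a real ability.

Now for some cell biology.

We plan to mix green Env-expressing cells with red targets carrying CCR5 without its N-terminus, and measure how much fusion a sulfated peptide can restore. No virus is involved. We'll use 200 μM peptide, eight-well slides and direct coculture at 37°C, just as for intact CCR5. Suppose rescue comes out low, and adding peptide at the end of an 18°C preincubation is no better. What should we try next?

Notice that both attempts use conditions that suit the unmodified version. When candidates have different working ranges, the one furthest from home looks worst. Our schedule is the glutathione or the indole dose, and truncated CCR5 is the candidate we could write off too soon.

Here, though, it also matters when the ingredient arrives, and no analogy would tell you that. The peptide binds fast, but engaging the truncated receptor appears to take hours with peptide already bound. At 37°C, Env probably inactivates first. At 18°C, engagement is poor, and without peptide the wait achieves nothing.

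So put the peptide in as the cells meet. Hold them for two hours at the warmest temperature that still prevents fusion, around 27°C, keeping 18°C for the intact control. Then move to 37°C for two hours, without washing, and count.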